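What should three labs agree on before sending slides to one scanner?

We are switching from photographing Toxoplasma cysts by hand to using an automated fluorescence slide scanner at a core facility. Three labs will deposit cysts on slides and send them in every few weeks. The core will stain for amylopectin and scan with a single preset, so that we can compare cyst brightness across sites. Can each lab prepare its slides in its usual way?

No, give everyone the same instruction: fix for 30 minutes with 4% paraformaldehyde in phosphate-buffered saline (PBS), then store and ship submerged in PBS at 4 °C.

Otherwise, someone used to glycogen will probably fix and keep their slides in −20 °C methanol to prevent leaching. Starch-like amylopectin granules stay put in buffer, and that treatment costs periodic acid–Schiff fluorescence. The loss is in the specimen, so a scanner sees it just as a manual microscope does. That lab's internal trends would look reasonable, hiding the problem, while your shared thresholds would report its cysts as low in amylopectin. Analyze any existing methanol slides separately.

Have the core choose a red-channel exposure below saturation for the brightest cysts, focus through their centers and apply identical intensity bins throughout.

Two points remain uncertain. The dimming is known only qualitatively, for methanol fixation and storage together, so don't assume that shipping in methanol after paraformaldehyde is harmless. The allowable wait in PBS is also unknown. Record fixation dates, and compare your shortest and longest delays on slides from one sample.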